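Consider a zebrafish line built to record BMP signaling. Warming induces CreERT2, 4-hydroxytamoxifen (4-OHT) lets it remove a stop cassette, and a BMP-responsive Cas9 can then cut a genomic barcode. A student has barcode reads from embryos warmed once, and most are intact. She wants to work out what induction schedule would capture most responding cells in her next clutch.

Editing requires prior excision. If each brief burst of CreERT2 unlocks a fraction p of remaining cells, n bursts unlock 1 − (1 − p)^n. With small p, three leave most cells locked, so n must be large.

Therefore, give 35 minutes at 37°C at 8 hours post-fertilization, then maintain 10 µM 4-OHT. From 24 hours, thermocycle embryos individually in 100 µl through 16 rounds (37°C for 25 minutes, 28.5°C for 45), renewing drug after four.

Most barcodes should become edited, with longer deletions and little survival cost. This model is unproven, so verify by sequencing.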